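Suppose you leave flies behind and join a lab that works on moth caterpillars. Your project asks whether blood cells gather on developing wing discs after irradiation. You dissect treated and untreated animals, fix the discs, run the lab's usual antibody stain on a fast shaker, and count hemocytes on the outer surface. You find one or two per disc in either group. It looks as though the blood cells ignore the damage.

But what did you count? You counted whatever survived the shaker. In fly discs, hard washing can remove recruited hemocytes along with bystanders. Omitting washes fails too, because bystanders are so numerous and variable that they bury the difference. We therefore titrate washing, just as we titrate an antibody.

Take fixed discs from both groups and mount some after each of zero to five washes, each lasting ten minutes in PBS with 0.1% Tween-20 on a gentle rotator. You will need a label that adds no washes, ideally a genetic reporter, and a condition known to recruit. Include your complete stain as well, counting every agitated incubation.

Now plot the counts. Look around three or four washes for low, steady controls while the positive condition retains cells. Did the controls lose more? Good, because that difference in retention is your measurement. Keep those conditions for fresh animals.

Even fly labs get mixed results, and moths are an extrapolation, so let your own curve decide. And do not assume this holds for cells buried inside tissue.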